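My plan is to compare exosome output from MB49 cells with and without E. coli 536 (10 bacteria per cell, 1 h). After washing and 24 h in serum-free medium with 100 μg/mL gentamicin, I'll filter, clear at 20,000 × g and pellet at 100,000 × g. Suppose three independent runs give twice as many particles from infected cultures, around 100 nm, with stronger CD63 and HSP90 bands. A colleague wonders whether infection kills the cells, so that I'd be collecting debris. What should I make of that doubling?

If this conclusion turned out wrong despite good sizing and blots, where would it have failed? I'd look at the 24-hour collection, because nothing listed measures the cells' condition. Strain 536 makes α-haemolysin, and dying cells can shed small vesicles carrying CD63 and HSP90, so those markers alone don't answer my colleague.

How much death should I expect, though? Ten bacteria per cell for one hour is a brief, modest exposure, and extensive haemolysin killing generally needs more bacteria or more time. The wash discards early debris, detached cells and free toxin, and gentamicin stops further extracellular growth. Filtration and the 20,000 × g spin then remove apoptotic bodies and most larger fragments. Serum withdrawal affects both arms. To explain the doubling, delayed death specific to infection would have to supply as many small particles as the whole control culture releases in a day. That needn't mean half the cells dying, since dying cells can shed heavily, but I'd expect it to take a measurable loss of viability. With this exposure, I think that is the less likely explanation.

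Could the extra particles be bacterial outer membrane vesicles? Some will co-pellet. But if roughly 1% of the inoculum remains, that is one bacterium per ten cells, against perhaps hundreds of vesicles per host cell. Each bacterium would have to supply thousands, and those wouldn't strengthen CD63.

I'd therefore read the doubling as most likely a real increase in small extracellular vesicle release from infected cells, assuming the blots represent equal amounts of culture. I'd express it per viable cell at harvest, and use that live/dead count, including floating cells, to answer my colleague directly. I'd call them CD63-positive small vesicles, since this preparation doesn't establish an endosomal origin.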